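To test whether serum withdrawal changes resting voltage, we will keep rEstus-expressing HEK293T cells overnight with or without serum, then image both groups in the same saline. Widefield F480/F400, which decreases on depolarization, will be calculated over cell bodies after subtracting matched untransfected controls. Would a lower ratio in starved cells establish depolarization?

This draft treats a pooled signal as though it had one origin. Any other contributor missing from the blank will be booked to that origin, just as weighing a mixed histone powder as pure H3 credits one protein with its relatives' mass.

Here, voltage-insensitive internal sensor can swell F400 while barely showing at 480 nm, probably because its surroundings are acidic. If starvation enlarges that pool, the ratio will fall without any depolarization. Controls lacking sensor cannot subtract it, so measure only the plasma membrane:

1. Trace a narrow peripheral band at 480 nm.
2. Remove sections touching internal spots at 400 nm.
3. Divide the background-subtracted means from identical pixels.
4. Convert to voltage using clamped cells with the same selection, optics and extracellular pH.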